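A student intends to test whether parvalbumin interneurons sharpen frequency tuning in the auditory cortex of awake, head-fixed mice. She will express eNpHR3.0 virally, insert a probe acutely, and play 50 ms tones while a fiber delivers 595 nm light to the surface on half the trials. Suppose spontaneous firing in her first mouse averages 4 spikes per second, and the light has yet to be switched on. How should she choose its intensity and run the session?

**Question 1. Why shouldn't she test every power and keep the one that silences most?**

Strong halorhodopsin silencing of interneurons in this cortex can abolish responses to sound and leave firing bursty long afterward. An opening series that reaches full power could thus compromise the whole session. Comparing interleaved trials would not reveal the lasting change, since it would be present in both sets.

The warning comes from one lab and was not quantified. Labs differ in their results, and neither the cause nor a harmful dose is established, so she needs to check her own preparation.

**Question 2. What should she do at the rig?**

She first saves spontaneous activity and responses to reference tones, before any light. Next she delivers short pulses without sound, working up from dim to the lowest intensity that visibly lifts firing. As little as 1–3 mW/mm² at the surface can suffice, but she titrates in each mouse because equal brightness need not give equal silencing.

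She accepts an increase of 25–100%, which here means 5–8 spikes per second. That range is practical guidance and is not a proven safety limit. If she later compares another interneuron type, she matches the percentage increase.

She then interleaves trials, lighting from 500 ms before tone onset to 300 ms after offset, for 850 ms altogether. From each response she subtracts the rate in the 200 ms preceding the tone.

**Question 3. When can she trust the outcome?**

Light-off firing, burstiness and tone responses should match her initial recording, both after calibration and at the close. A persistent departure means excluding the later data and first trying less light in an unexposed mouse. Opsin-free and time-matched unlit controls help identify light damage or deterioration.

Unchanged tuning under gentle light could simply mean too little suppression. In that case, provided the cortex still matches its baseline, she should raise the power one step at a time and recheck after each.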